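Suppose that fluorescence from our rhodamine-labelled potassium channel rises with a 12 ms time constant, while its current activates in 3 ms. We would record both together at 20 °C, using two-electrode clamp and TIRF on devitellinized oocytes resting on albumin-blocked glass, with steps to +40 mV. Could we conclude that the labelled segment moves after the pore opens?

Your two signals come from different places, and one place is reached only through a narrow cleft. Any capacitance fed through such a resistive path changes voltage late, and everything driven by that voltage is delayed too.

Here the current comes mostly from exposed membrane, and the light from membrane against the coverslip, which can take around 10 ms to charge. A movement that precedes opening could therefore appear to follow it.

Albumin adds only a few nanometres, so don't count on it. The underside needs a saline-filled polymer cushion shallow enough for TIRF, and high-molecular-weight polyethylenimine provides one despite being a polycation. Treat clean glass for 30 minutes with the 750 kDa polymer at about 8.6 mg/mL in saline, rinse well and keep it wet. Check with di-8-ANEPPS that the underside charges several times faster than 3 ms, and confirm the order of events by cut-open fluorimetry.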